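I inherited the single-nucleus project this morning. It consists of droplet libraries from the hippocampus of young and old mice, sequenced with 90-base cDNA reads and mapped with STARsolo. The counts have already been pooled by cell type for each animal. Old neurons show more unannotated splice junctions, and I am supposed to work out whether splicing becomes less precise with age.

Nuclei are full of intronic RNA, so many of my reads come from repeats. STAR can accommodate a mismatching read by jumping to a similar copy nearby, creating a false intron. Requiring canonical motifs, long overhangs or several mice won't protect me, because the same copies invite the same mistake every time. I'll first put each sample's alignments through EASTR, which flags junctions whose two flanks resemble each other and occur repeatedly in the genome. Then I'll drop the supporting alignments, note the flagged share at each age and recount. Only a surviving excess deserves an aging explanation.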